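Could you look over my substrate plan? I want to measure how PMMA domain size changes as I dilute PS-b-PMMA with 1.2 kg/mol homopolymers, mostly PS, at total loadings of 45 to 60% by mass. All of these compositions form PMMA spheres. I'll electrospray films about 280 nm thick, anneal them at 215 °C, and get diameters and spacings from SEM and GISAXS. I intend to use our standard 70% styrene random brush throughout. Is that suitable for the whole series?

Yes, your standard brush suits this series. Brush choice needs extra care when a film rich in very short homopolymer forms cylinders or lamellae and you need them to point a particular way. In thick electrosprayed PS-b-PMMA blends, for example, cylinders can lie flat on a brush that the rules for neat copolymer say should stand them up.

Your compositions all form spheres, though. A sphere has no axis to stand up or lay down, so there is no domain orientation for those rules to get wrong. Screening brushes for that purpose would use up wafers without helping you measure size.

Graft all the substrates in one batch and rinse away the unattached chains. Spray each composition to the same thickness and anneal the samples together, so that loading is the only thing you deliberately vary. Take spacings from the scattering peaks and diameters from several SEM fields per sample, using the same contrast treatment each time. Then plot both against homopolymer fraction. Go ahead with the 70% styrene brush on every wafer.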